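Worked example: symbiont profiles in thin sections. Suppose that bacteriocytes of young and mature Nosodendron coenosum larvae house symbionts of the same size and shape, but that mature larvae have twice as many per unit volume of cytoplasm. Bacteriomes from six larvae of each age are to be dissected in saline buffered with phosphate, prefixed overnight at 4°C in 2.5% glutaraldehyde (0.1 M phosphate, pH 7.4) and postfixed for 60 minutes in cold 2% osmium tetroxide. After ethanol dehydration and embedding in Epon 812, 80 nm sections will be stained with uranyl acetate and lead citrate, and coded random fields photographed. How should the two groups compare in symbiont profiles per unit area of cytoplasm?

A thin section cuts through bacteria in proportion to their number per unit volume and their extent perpendicular to the cut. With size, shape and section thickness equal, and orientation sampled randomly, profile density therefore tracks numerical density.

Could fixation mislead us by producing vacuoles or misshapen bacteria? Distorted bacteria generally remain countable, and both ages receive the same standard processing, so shrinkage or swelling should largely cancel in the ratio. Erasing a twofold difference would take gross distortion in one age group alone, which nothing here suggests.

Mature larvae should show about twice as many symbiont profiles per unit area of cytoplasm, allowing for scatter among the six larvae in each group.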